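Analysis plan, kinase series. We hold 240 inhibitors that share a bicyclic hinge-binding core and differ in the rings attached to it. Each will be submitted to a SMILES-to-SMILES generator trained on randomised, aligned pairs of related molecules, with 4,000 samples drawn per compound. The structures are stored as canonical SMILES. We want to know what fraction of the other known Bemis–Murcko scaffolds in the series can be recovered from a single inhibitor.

Inputs will be rewritten to begin with the core. Such models appear to copy early atoms and edit later ones, and canonical strings often begin in a substituent, which can cut recall severalfold. We will shuffle atoms with RDKit's RenumberAtoms, write with canonical=False, and keep one string per inhibitor whose _smilesAtomOutputOrder lists the core atoms first. For a smaller additional gain, we will force those opening tokens during decoding, provided substitution sites remain open. Because supporting evidence is limited, a pilot will check core retention and recall against canonical inputs.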